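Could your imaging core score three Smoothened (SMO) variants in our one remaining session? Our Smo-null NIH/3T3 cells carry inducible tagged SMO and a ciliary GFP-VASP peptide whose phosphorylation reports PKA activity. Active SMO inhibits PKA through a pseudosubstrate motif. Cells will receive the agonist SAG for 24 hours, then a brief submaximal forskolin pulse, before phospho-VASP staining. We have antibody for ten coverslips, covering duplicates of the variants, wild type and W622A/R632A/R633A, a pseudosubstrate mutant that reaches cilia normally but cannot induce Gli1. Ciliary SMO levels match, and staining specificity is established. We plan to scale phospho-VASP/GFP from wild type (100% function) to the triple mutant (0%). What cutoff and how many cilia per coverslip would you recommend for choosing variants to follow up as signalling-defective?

Any cutoff depends on wild type and the triple mutant giving clearly different phospho-VASP signals, so that separation needs examining first. Unequal ciliary delivery and nonspecific staining could distort it, but both have been excluded. Forskolin could swamp inhibition, although a brief submaximal pulse makes that unlikely.

The harder question is whether failure to induce Gli1 means failure to lower this reporter. The pseudosubstrate motif inhibits PKA catalytic subunits by binding them directly. From known Hedgehog biology, however, active SMO can also couple to Gi and promotes removal of the cAMP-raising receptor GPR161 from cilia. Neither route obviously requires the three mutated residues, and 24 hours of SAG allows ample time for both. Because submaximal forskolin leaves the reporter sensitive to cAMP production, the triple mutant could suppress phospho-VASP almost as well as wild type while remaining transcriptionally dead.

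That is a substantial risk, although the stated facts do not establish it and results from different labs are mixed. If it occurs, the proposed scale divides by a difference near zero, and no number of cilia rescues it. Cells without induced SMO offer a sounder zero, provided that expression is not appreciably leaky. Even on that scale, a variant with the same defect as the triple mutant might look fully functional, so imaging alone could discard exactly the variants being sought.

The session should therefore go ahead with the two triple-mutant coverslips replaced by uninduced cells given identical SAG and forskolin. Wild type and the three variants remain in duplicate. About 100 cilia per coverslip, selected on GFP alone, is a reasonable working target, since variation between coverslips will probably dominate beyond that. The result should be reported as suppression of ciliary PKA activity, with both duplicates shown.

No phospho-VASP cutoff is recommended for calling a variant signalling-defective. Follow-up should instead be decided by SAG-induced Gli1 qPCR in parallel wells, where the triple mutant is an established negative and neither phospho-antibody nor microscope time is needed.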